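An A2A adenosine receptor with a bulky purification tag on its inner tail binds antagonists normally, yet needs far more agonist to signal. The tag probably hinders the G protein that docks on that side of the membrane.

Likewise, a guide RNA that steers Cas13 to transcripts in fish embryos can stop working when a dye sits on its protein-binding end, probably through disturbed folding or recognition. The same dye on the other end helps. In both cases, something attached for the experimenter's convenience costs its carrier activity.

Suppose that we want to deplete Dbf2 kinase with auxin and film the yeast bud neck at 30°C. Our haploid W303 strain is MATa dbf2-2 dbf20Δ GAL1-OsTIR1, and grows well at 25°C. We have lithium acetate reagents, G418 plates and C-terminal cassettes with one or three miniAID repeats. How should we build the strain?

Here too an attachment must ride on a working molecule, and any activity that it costs is lost from the moment it is made. The degron corresponds to the tag or dye, but its carrier is already weakened by mutation and, with Dbf20 gone, supplies an essential activity alone. The tag probably takes it below what survival requires. Direct transformation would yield no correct clones, and we might blame our technique.

Tagging dbf2-2 at its C-terminus in dbf20Δ cells is lethal with either one or three repeats, even without auxin or galactose. Changing ends solves the receptor and guide problems, but is untested here. The known remedy acts downstream, where Dbf2 promotes release of the phosphatase Cdc14.

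First introduce the dominant CDC14-TAB6-1 allele, which loosens Cdc14's anchoring, and confirm it by sequencing. Then integrate 3×miniAID-kanMX, select on YPD with G418 at 25°C, and check that the dbf2-2 mutations remain. The bypass keeps this strain alive, while galactose plus auxin still stops proliferation. Since it also alters mitotic exit, include it in every control that you film.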